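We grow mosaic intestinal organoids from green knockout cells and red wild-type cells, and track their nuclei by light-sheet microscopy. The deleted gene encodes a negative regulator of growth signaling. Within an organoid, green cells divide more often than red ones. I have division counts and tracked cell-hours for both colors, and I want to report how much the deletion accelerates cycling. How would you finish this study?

Add mosaics of green wild-type and red wild-type cells. Neighbors compete for space and niche signals, so your knockout might be slowing the red cells while gaining little speed itself.

Grow both kinds of mosaic in parallel, with equal replication and the same red preparation, starting ratio, density, medium and imaging schedule. Calculate divisions per cell-hour for each color and plot all four populations.

Then make two comparisons. Green knockout minus green wild-type gives the knockout's change under competition. Red beside knockout minus red beside wild-type gives the neighbors' change. Attach confidence intervals, using independent cultures as replicates and experiments as blocks. The control-corrected green-minus-red gap equals the first difference minus the second, so it cannot establish acceleration by itself.

Confirm that the colors behave alike in control mosaics and that any red shift repeats. I can't predict a shift for your gene, but regard the red cells as unaffected only if their interval excludes an appreciable part of the gap. Single-genotype organoids will show whether the phenotype requires wild-type neighbors.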